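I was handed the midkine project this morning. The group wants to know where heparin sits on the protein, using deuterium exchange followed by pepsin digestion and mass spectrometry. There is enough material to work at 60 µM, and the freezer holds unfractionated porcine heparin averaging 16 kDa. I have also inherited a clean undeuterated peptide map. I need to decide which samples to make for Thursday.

My instinct is to saturate, but these chains are long enough to hold several midkine molecules each, and the complexes might aggregate. Even one chain per protein could make everything look protected while wiping out the peptides I need. The inherited map cannot warn me, because protection only shows with deuterium.

So I will begin at five proteins per chain. The dose is micromolar protein times chain kilodaltons, divided by 1000 times the ratio, which makes 60 × 16 / 5000 = 0.192 mg/mL. I also want a 2:1 tube at 0.48 mg/mL and free protein. First I will look for a size-exclusion shift in my labeling buffer.

With so little heparin, the signal may be brief, so I need 10- and 30-second labels. I will take forward the leanest mixture that repeatedly gives local protection with sound spectra and coverage. If peptides disappear or everything slows, I will cut back, and if nothing moves, I will step upward.

Other groups' experience varies, so Thursday must test whether 5:1 suits midkine. Protection seen only at 2:1 could be indirect. Basic patches protected at both doses will top my mutagenesis list.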